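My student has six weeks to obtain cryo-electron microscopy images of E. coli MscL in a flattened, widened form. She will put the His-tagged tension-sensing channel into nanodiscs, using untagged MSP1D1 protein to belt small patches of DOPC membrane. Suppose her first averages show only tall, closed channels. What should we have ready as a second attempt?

Most people would reach for a shorter lipid such as DMPC, perhaps chilling it below its melting point. But E. coli MscL remains closed in DMPC discs even when detergent is removed at 4 °C, just as it does in DOPC. What flattens and partly expands it is the long, saturated lipid DSPC. Have her include that from day one, with DOPC as the comparison.

She should take up each lipid in 50 mM sodium phosphate, 300 mM NaCl, 0.05% dodecyl maltoside and 20 mM sodium cholate, pH 7.5. A 1:1:80 molar mixture of channel, belt and lipid then stands for 40 minutes at room temperature. Detergent comes out on Bio-Beads overnight at 4 °C, and nickel resin retrieves the filled discs.

Schedule two brief imaging sessions to compare side-view averages. Fuzzy averages or two flattened samples call for checking the discs, while two closed samples make lipid removal by cyclodextrin worth trying. If the DSPC channels alone look squat, give that sample all her remaining microscope time.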